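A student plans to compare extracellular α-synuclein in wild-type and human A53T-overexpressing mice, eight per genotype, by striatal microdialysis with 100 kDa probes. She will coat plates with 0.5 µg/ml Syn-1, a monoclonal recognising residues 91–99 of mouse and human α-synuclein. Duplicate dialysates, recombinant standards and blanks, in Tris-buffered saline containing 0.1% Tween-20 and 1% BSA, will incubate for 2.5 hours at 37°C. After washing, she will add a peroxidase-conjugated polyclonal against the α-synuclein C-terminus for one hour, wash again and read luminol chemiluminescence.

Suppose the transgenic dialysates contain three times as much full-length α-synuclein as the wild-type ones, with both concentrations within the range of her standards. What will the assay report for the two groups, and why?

Syn-1 binds an epitope shared by mouse and human α-synuclein and well away from residue 53, so it captures both endogenous and A53T protein. Full-length molecules also carry the C-terminus needed for detection, so the assay measures their combined concentration.

Could something else in the dialysate be counted as α-synuclein? It would have to be retained through washing and also bind the detection antibody, which is unlikely for an unrelated protein in a two-site assay. Dialysate is mostly salts and small metabolites with little protein, BSA and Tween suppress nonspecific sticking, and soluble substances that affect luminol are washed away before reading. To reduce a threefold difference even to twofold, a shared background would have to equal the entire wild-type signal, and nothing here suggests that.

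The assay will therefore report about three times as much α-synuclein in the transgenic dialysates. More captured protein retains more peroxidase and produces more light, which the standard curve converts back to concentration because both groups lie within its range.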